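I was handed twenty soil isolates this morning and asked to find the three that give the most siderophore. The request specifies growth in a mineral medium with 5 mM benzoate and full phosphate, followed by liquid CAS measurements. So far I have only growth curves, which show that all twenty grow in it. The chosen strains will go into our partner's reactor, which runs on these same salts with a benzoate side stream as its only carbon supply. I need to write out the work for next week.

A siderophore titer belongs to a strain in a particular medium. If I were looking for the most capable producers in general, one carbon source could hide some of them, and I would run glucose and succinate in parallel before rejecting anything. But this reactor receives only benzoate. A strain that makes little on benzoate really is a poor choice for it, whatever it could do on sugar. I will run the screen on the one substrate requested.

First I will grow rich-medium precultures, wash them three times in saline, and transfer them to the specified medium without added iron. The phosphate stays at full strength to match the reactor. I will include uninoculated medium for blanks and note biomass and final pH.

I will take samples on days 3, 5 and 9, since one harvest could miss a slow starter or a titer that rises and falls.

Phosphate interferes with CAS, so I will dilute the cleared supernatants and the blank fivefold in water, going further for anything outside the linear range. My desferrioxamine B standards will be made in medium diluted to the same extent. Before running samples, I need to see that diluted medium and water read alike with the reagent.

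Once the color has settled, I will read absorbance at 630 nm and calculate (blank − sample)/blank. The standard curve turns that into desferrioxamine equivalents, which I multiply by the dilution factor.

I will then order the strains by their peak titer on benzoate and record when each peak came, as the reactor operators will need that. These numbers are only semiquantitative, so a close fourth should be reported as a tie. My report will recommend the top three and state that the ranking applies to the partner's benzoate feed.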